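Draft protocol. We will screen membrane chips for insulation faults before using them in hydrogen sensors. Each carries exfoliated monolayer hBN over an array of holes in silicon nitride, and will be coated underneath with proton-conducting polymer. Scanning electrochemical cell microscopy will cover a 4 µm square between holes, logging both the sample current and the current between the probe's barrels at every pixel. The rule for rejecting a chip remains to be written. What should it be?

Comments. Poor wetting could let a faulty chip pass, but the barrel current already reveals that at each pixel.

The harder problem is that the test infers a breach in a barrier from flow measured above it, close to deliberate openings. If a permeable covering stands clear of the barrier anywhere, flow can detour under it to one of those openings.

Coating wrinkles the hBN, and each wrinkle leaves a cavity. Protons entering one that reaches a hole may continue to the polymer, probably by way of trapped water. A simple current threshold could therefore reject chips whose nitride is perfect.

The rule must allow for real current along connected wrinkles. This behaviour is thinly documented, with no established size or range, so neither a current allowance nor a fixed distance from holes will do. Use these steps.

1. After coating, map height and adhesion by atomic force microscopy over the test square and neighbouring holes.
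2. Mark ridges a few nanometres high and tens of nanometres wide, and follow each to its ends.
3. Set the baseline on flat supported crystal away from ridges and rims, expecting around 10 fA.
4. Overlay the current map, allowing for active lines as wide as the meniscus.
5. Record activity that follows a ridge to a hole as probable channel transport, and do not fail the insulation on that alone.
6. Hold back chips with unconnected activity, and reject them if inspection confirms leakage or damage.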